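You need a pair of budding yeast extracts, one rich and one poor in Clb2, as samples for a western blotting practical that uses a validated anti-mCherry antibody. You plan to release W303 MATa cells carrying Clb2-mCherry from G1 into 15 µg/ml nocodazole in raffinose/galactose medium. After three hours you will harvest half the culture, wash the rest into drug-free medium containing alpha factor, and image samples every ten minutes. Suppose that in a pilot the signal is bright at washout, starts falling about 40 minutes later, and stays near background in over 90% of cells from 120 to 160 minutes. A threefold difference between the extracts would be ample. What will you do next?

The pilot behaves as Clb2 should. Nocodazole holds cells in mitosis with abundant cyclin, washout allows its destruction, and alpha factor catches the cells in the following G1. The apparent next step is simply to make the extracts, taking the second within the dark interval.

If those extracts gave equally strong bands, the likeliest explanation would be that the cells contained protein the microscope could not see. Because mCherry matures slowly, cells escaping from alpha factor could accumulate new fusion protein that was still dark but fully visible to the antibody.

That seems unlikely here. Cells arrested in G1 keep destroying Clb2 and make very little of it, and after escaping they would need time to resume production. The signal also stays low until 160 minutes, so a substantial pool present at 120 or 130 minutes should have begun to show by then.

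Bleaching is a poor explanation for a signal that holds steady and then falls at a plausible time for mitotic exit. A stable, clipped mCherry fragment should still fluoresce, and would run well below the fusion anyway. Cells that fail to leave mitosis will contribute some Clb2, but they are fewer than one in ten. Even allowing for their larger size, the difference should comfortably exceed threefold. Nothing described puts the tagged gene under galactose control, and the signal disappeared under your pilot conditions, so I see no reason to change the sugars.

I would go ahead and prepare the class extracts, harvesting half the culture after three hours in nocodazole and the rest about 130 minutes after washout into alpha factor. Lyse both rapidly under denaturing conditions to protect the Clb2, match them for total protein, and freeze them in aliquots. I am confident that this will give the contrast you need, and the only check I would add is to blot one aliquot of each when rehearsing the practical.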